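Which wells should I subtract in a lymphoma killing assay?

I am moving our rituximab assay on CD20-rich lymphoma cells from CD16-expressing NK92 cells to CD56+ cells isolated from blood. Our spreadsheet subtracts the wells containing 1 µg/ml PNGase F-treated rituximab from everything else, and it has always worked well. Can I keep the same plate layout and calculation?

Primary CD56+ cells are far more sensitive than NK92, so deglycosylated antibody can trigger killing even without measurable FcγRIIIa binding. With trastuzumab, expect a roughly 200-fold rightward shift and about 40% of parent lysis at your dose. Rituximab's figures need measuring, but your spreadsheet could erase real killing and make low doses negative.

Change the layout. Run treated and untreated rituximab through identical dilutions for each donor, and subtract lysis in wells containing only effectors and targets. Regard the treated antibody as negative only at concentrations where it matches those wells.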